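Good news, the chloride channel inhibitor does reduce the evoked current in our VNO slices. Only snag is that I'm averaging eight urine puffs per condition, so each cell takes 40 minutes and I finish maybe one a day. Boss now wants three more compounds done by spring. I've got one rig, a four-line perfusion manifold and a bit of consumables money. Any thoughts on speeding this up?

You're presumably averaging eight puffs because urine gives only a few picoamps per cell. I'd move the three compounds to field recordings from the exposed sensory epithelium (the electrovomeronasogram). The summed response is usually measurable in one sweep, and you skip hunting for responsive cells.

1. Use your existing amplifier in current clamp at zero current, with a saline-filled pipette of about 1 MΩ on the luminal surface. Record DC and filter at around 20 Hz.

2. Puff 1:100 urine for about a second every two minutes, taking two or three responses per condition.

3. Load the manifold with vehicle and three concentrations of one compound. Apply them cumulatively, about five minutes each, then wash. That gives a rough curve in an hour, and each mouse has two organs.

4. Validate with your current inhibitor and a vehicle-only run first, since the block may differ with native chloride gradients.

Spend the money on fresh PTFE tubing, as many of these inhibitors are sticky, and freeze one urine pool in single-use aliquots. Calcium imaging and spike counts are less suitable because both can miss a loss of chloride current.

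For patching, try 5 s puffs of 10 nM 17β-estradiol 3,17-disulfate (E1050) on apical neurons. It can evoke several hundred picoamps, so two or three puffs may do. That size isn't well established, and responders are one in ten at best, so pilot the amplitude, hit rate and block by your inhibitor.

Meanwhile, reanalyse your existing cells using charge from just the first three puffs, and if the answer holds, you can more than halve your puffing time immediately.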